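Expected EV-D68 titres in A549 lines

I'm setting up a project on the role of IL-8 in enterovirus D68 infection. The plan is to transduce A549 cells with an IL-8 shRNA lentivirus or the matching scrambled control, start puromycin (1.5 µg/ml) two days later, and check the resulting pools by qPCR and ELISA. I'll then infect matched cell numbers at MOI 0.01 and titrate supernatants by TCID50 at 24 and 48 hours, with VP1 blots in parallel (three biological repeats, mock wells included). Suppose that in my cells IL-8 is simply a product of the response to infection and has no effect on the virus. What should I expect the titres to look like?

If IL-8 does nothing to the virus, any gap between your pools has to come from how they were made. The main candidate is the hairpin itself, which could silence an unintended host factor or slow the cells, and a scrambled sequence would not share those effects. TCID50 measurements typically scatter by roughly 0.3–0.5 log, so you would need about a threefold or larger change to notice it. Most seed-mediated effects lower transcripts by less than twofold, and few of those transcripts will limit the virus. At roughly 8–12 hours per cycle, even a 10% loss per round over four or five rounds amounts to only about 0.2 log. Similarly, cells growing 20% more slowly would be only about a quarter fewer after two days. A troublesome hairpin is possible, but it isn't the likeliest outcome.

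You might also wonder about lingering stress from transduction and selection. Puromycin usually clears untransduced A549 cells in about three to five days, and an acute response to the vector should fade within days, whereas expanding and validating the pools takes a week or two. Both pools get the same treatment, and pooling averages out integration effects, so this should not separate them.

I would expect overlapping titres in the knockdown and scrambled pools at both 24 and 48 hours, generally within about half a log, with similar VP1 bands and no virus in the mocks. Only about 1% of cells are infected initially, so titres should rise together, perhaps levelling off by 48 hours. IL-8 should increase with infection in the controls and stay much lower in the knockdown, without titres following it. If you did see a reproducible drop, you would need a second hairpin and recombinant IL-8 add-back before attributing it to IL-8.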